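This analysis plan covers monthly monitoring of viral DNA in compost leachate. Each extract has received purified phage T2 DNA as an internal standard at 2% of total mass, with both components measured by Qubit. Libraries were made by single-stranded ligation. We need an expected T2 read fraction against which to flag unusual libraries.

We will set the provisional target near 6%, calculated as 2k / (2k + 98) with k = 3. Qubit appears to detect only a third of glucosylated, hydroxymethylated DNA, which T2 has. Our ligation chemistry retains such DNA reasonably well, unlike multiple displacement amplification, so a 2% target would flag sound libraries.

Because this factor rests mainly on T4, we will measure k by dividing clean T2 DNA's absorbance-to-Qubit concentration ratio by that of unmodified DNA. Residual library losses may leave reads somewhat below target.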